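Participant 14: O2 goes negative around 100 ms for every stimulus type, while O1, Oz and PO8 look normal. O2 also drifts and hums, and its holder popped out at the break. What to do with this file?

Treat O2 as a bad channel, interpolate it and keep the participant. Drift, hum and a loose holder all point to poor contact, and a real polarity reversal would be unlikely to spare both Oz and PO8.

1. Scroll through the continuous data to see when O2 went bad and whether its neighbours were disturbed at the break. If it was clearly clean beforehand you could replace only the later part, but interpolating throughout is simpler and safer.
2. Go back to the raw file and exclude O2 before average referencing, ICA and artefact rejection, so that it neither contaminates other channels nor costs you trials.
3. After ICA, rebuild it with spherical spline interpolation, then re-reference and rerun artefact rejection. Don't flip its sign.
4. Check that O2 now resembles its neighbours and that the scalp map at 100 ms is smooth. If nearby channels also go bad after the break, the cap probably shifted, so use only the earlier blocks, provided they meet your minimum trial count.

Record the interpolation, and if O2 is in your measurement cluster, confirm that the group result holds without participant 14. That matters most for hemisphere comparisons, where PO7 and PO8 would give you a fully recorded pair.

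Before the next session, refit or replace the holder and test the electrode, in case the lead was damaged too.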